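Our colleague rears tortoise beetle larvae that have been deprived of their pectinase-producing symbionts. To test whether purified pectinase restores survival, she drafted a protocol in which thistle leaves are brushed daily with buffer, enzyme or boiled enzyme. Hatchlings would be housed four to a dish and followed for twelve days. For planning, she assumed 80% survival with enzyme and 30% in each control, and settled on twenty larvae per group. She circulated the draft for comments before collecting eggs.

The assumption to change is that boiled enzyme will match buffer. These larvae have trouble opening leaf cells, so little of the thistle's protein reaches them. Protein brushed onto the surface is easy to obtain, and even a tiny amount may keep some alive. Twenty larvae could leave an intermediate boiled group indistinguishable from either neighbour, while active enzyme versus buffer would exaggerate the catalytic benefit.

First, she should add serum albumin at the same mass as the enzyme. A galacturonic acid group would also test whether pectin's breakdown product is nourishing. Every treatment needs the same wetting agent.

Second, she should pilot the boiled and albumin treatments, since partial rescue has little documentation across species and plants. Failing that, she can place both at the midpoint, 55%.

Third, she should recalculate group sizes as n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², which gives 80% power at two-sided α = 0.05 for survival proportions p₁ and p₂. Separating 55% from 80% takes 52 larvae per group, and separating 30% from 55% takes 58. Moving the assumption to 45% or 65% raises the larger requirement to about 160 or 135, so she must decide which gaps matter. Shared dishes multiply these numbers by 1 + (m−1)ρ. With m = 4 larvae and an assumed correlation ρ = 0.1, 58 becomes 76, or nineteen dishes per treatment.

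Fourth, she should establish that boiling abolishes activity, and that the untreated enzyme works in the wetting agent and in the gut.

Finally, she should fit a Cox model allowing for dishes. Active versus boiled measures catalysis, and albumin versus buffer measures the general protein benefit. If boiled enzyme beats albumin, she should look for surviving activity or contaminants. Rescue by albumin with none by galacturonic acid would suggest that pectinase helps by freeing cell contents, though it would not demonstrate uptake.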